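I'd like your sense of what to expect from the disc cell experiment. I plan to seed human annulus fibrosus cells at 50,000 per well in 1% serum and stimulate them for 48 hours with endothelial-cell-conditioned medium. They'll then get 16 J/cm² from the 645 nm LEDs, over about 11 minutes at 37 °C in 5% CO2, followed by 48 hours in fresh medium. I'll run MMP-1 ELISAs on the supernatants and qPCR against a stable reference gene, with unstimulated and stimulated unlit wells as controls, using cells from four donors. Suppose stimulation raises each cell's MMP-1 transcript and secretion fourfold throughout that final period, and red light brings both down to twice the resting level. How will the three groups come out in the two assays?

The two assays count slightly different things. Normalised qPCR reports transcript relative to your reference, while ELISA reports what the whole well has released. Supernatant ELISAs work well for adherent cultures with similar cell numbers and a freely soluble product. Annulus cells in monolayer fit that description, since there is little of the dense matrix that could retain MMP-1 in intact disc tissue. Endothelial cells can secrete MMP-1 themselves, but your change to fresh medium removes nearly all of that, along with anything accumulated before illumination.

I did consider whether the light could lower secretion by killing cells. Your dose works out at about 24 mW/cm², a modest irradiance at a wavelength that these unpigmented cells absorb weakly. With temperature and CO2 controlled and no added photosensitiser, substantial injury is unlikely. Toxicity would have to remove about half the cells to mimic your effect, and cell loss alone would not halve the normalised transcript.

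Conditioned medium could also encourage proliferation, raising the ELISA values in both stimulated groups. These cells grow slowly in 1% serum, so I would expect a modest shift at most, and it would largely cancel between lit and unlit wells. An endpoint cell count or DNA measurement would let you correct for it.

You should therefore see about 1 : 4 : 2 for unstimulated, stimulated unlit and stimulated lit wells in both assays. With efficient amplification, the stimulated groups will have ΔΔCt values of about −2 and −1 relative to resting cells. Absolute concentrations will differ among donors, but light should halve the stimulated level, removing two-thirds of the induced increase and leaving MMP-1 at twice baseline.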